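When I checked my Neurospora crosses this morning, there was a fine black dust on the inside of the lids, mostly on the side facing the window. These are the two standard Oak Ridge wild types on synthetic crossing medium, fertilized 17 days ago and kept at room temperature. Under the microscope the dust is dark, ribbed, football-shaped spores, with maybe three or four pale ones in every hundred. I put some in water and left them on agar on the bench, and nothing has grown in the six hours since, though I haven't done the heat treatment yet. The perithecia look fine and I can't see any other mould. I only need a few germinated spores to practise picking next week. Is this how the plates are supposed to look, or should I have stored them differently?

Yes, that is how a healthy cross looks, and your storage was fine. The dust is ascospores, which are shot towards light, and a few pale ones are normal. They stay dormant until heated.

- Keep the plates at room temperature, since another week of ripening improves germination.
- When ready, collect lid spores in sterile water, let them soak for a few hours, and heat at 60°C for 30 minutes. This also kills stray conidia.
- Spread a few hundred on Vogel's medium with 3 to 4% agar, which makes picking easier.
- Look for germ tubes after four to six hours at 30°C, then cut out well-separated germlings on tiny agar blocks.

Pick the same day, because the hyphae will tangle overnight.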